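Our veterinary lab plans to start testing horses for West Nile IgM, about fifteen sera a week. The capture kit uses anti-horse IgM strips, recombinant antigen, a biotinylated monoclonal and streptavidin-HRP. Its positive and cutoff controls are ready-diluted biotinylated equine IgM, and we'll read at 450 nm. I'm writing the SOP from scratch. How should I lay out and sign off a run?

Best answer: Notice that your controls come prelabelled, whereas samples have to earn their label. Material that gives signal without the recognition steps can't tell you whether recognition still works.

In your kit, the controls should light up even with dead antigen or monoclonal, while infected horses would be reported negative. That doesn't mean your lot is bad, and you can check the suspected shortcut by running the controls with and without those two reagents. Colour that persists confirms it.

For the layout, add two sera to the kit controls every time: a known negative, and an independently confirmed West Nile IgM-positive horse serum, preferably weak but reliable. Sign off negatives only when the latter reads positive in that run. Before starting, and at each lot change, test 8 to 10 known horse sera ranging from negative to strongly positive.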